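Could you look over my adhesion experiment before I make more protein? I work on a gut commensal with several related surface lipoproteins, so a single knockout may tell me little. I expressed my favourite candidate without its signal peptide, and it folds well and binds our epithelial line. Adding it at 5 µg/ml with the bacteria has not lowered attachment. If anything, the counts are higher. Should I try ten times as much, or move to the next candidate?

Your construct lacks only the signal peptide, and you have tested its binding to just one of the two partners. It may retain a region that attaches to bacteria, allowing it to link extra bacteria to the epithelium. Such bridging can outweigh competition and lift counts by an order of magnitude. More protein could worsen it, so keep the candidate and work on the reagent.

1. Stain intact bacteria and epithelial cells separately with the tagged protein, and read them by flow cytometry against antibody-only controls. Nobody knows how widespread bridging is, so this check matters. If bacteria do not bind it, skip truncation and investigate dose and redundancy.

2. If both bind, use a structure prediction to design a construct containing just the ligand-binding domain. For a lipoprotein, try cutting away the N-terminal region first.

3. Show that this fragment still binds epithelium and gives only background signal on bacteria. Everything else depends on this step. Even weak residual binding can raise adhesion, so redesign the ends if necessary.

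4. Test the fragment, your present protein and an unrelated protein on one plate. Add each with the bacteria for one hour at 0.1–10 µg/ml, extending the range if the fragment has not saturated the cells. Calculate R as bound bacteria per cell relative to the unrelated control. Percent inhibition equals 100 × (1 − R).

5. If you have a receptor in mind, include a soluble mimic, such as heparin for heparan sulfate. It should suppress baseline attachment as well as the increase.

Look for R below one with the fragment and above one with your present protein. The increase alone would not show that the native protein is used. Inhibition shows that you blocked sites the bacteria need, which your paralogs may share, so follow up with deletion and complementation where possible. If a validated fragment has no effect at saturation, try another line, where other adhesins may not suffice.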